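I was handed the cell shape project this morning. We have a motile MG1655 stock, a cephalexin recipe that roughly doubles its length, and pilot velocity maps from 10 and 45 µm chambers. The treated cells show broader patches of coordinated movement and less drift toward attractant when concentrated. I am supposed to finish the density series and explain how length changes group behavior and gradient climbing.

The standard move would be to keep comparing treated and untreated wild type, but that assumes the drug changes only shape. Elongation with cephalexin can also make Antigen 43 clumping far worse. My coordinated patches could be aggregates, although I cannot predict the bias confidently. Watching lone swimmers will not settle it.

I will therefore begin with microscopy of both cultures, as crowded and as old as they ever get in a run. If I find clumps that depend on Antigen 43, both arms move into a flu knockout. I need that knockout to reproduce the parent's flows and chemotaxis without drug, and to stay separate and swim properly with it.

After that I can cover volume fractions from roughly 0.0005 to 0.1 at both depths. I will divide drift by motile fraction and squared swimming speed, measured at each density, then scale each arm to its dilute value.

I should not assume that longer means more swirling. Dispersed long cells may swirl less and preserve more chemotaxis in the deep chamber, with little difference in the shallow one. That pattern has limited support, so I must test it here.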